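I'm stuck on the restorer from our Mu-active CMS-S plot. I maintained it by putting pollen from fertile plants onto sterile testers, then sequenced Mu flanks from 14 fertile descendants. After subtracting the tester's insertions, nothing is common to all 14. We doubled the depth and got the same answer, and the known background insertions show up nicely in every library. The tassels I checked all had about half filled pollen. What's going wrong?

My best bet is that your 14 plants don't all carry the same restorer, so requiring an insertion in all 14 discards the right one. Mutations at many loci restore CMS-S pollen, and only restored pollen functions, so every cross onto a sterile tester selects for new restorers. Half-filled pollen suggests one heterozygous restorer per plant, but says nothing about whether it is the same one. With the background insertions showing up well, more depth won't help.

The quickest check uses the data you have. Keep insertions present in at least 12 of the 14, including any subtracted on a few tester reads. That cutoff is only a starting point, since the rate of new restorers is uncertain. Also sort the plants by pollen parent and original fertile founder, and count a whole branch lacking an insertion as one exception, because a new restorer is inherited.

- If a site appears in most plants, check it by PCR in all 14 and the tester, and verify each noncarrier's identity and pollen. If your restorer is homozygous seed-lethal, as many are, cross noncarriers with carriers. Normal kernels indicate a different restorer, and the candidate stands. About half defective kernels indicate allelism, which counts against it.

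- If branches have their own candidates, treat them as separate restorers and test each by PCR. Different insertions in the same gene would be especially good evidence, so compare by gene as well as position.

- If nothing is shared by even most of a single founder's descendants, the restorer may be untagged. Spontaneous restorers occur in CMS-S, and Rf3 could have entered through a parent or stray pollen. Check markers near Rf3 on the long arm of chromosome 2.

- If a region cosegregates but has no called insertion, your primers may miss that Mu element, or its flanks may map ambiguously. Inspect the discarded reads.

For the next cross, use a few fertile plants as females with non-restoring, normal-cytoplasm maintainer pollen, and keep each ear separate. Each family should segregate 1:1, giving you the sterile siblings your present scheme lacks. Compare flanks from about 12 of each class within one family, and save tissue from 30 to 50 of each. If no insertion tracks fertility, sequence those as two whole-genome pools, which will map the restorer whether or not it is tagged.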